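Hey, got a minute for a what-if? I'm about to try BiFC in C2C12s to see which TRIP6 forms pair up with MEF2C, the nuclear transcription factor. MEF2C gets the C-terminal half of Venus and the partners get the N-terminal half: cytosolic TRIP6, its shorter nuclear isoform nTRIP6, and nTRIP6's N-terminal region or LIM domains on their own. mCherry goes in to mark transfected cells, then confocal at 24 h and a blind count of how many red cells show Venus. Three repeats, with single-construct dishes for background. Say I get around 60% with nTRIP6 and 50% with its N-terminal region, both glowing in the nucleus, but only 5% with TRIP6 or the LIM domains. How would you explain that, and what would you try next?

I'd start with what the Venus halves do besides report. They have some affinity for each other and lock together essentially irreversibly, so two abundant nuclear proteins can glow without a specific interaction. Your single-construct dishes won't measure that, because neither half fluoresces alone. But chance assembly would have to favour two constructs about tenfold over the LIM domains. Provided the LIM fusion is comparably expressed and reaches the nucleus, that is unlikely.

The tags could also change where the proteins go. Neither half carries a targeting signal, though, and your positive signals are where MEF2C and nTRIP6 belong. Gross misrouting is therefore a poor explanation. The small N-terminal fragment may enter the nucleus by diffusion, but that only gives it access to MEF2C. A more plausible tag effect is that the LIM fusion is unstable or holds its Venus half at an awkward angle, which makes that negative less firm than your positives.

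The remaining steps look benign. mCherry is well separated from Venus with sequential imaging, and your background dishes cover bleed-through and autofluorescence. A red cell may not have received enough of both partners, which helps explain why you get 60% rather than 100%, but that applies across the dishes.

I'd read this as nTRIP6 associating with MEF2C in the nucleus, with its N-terminal region sufficient and the LIM domains apparently dispensable. Full-length TRIP6 contains that region too, but its nuclear export signal keeps it mostly away from MEF2C, so its 5% probably reflects location. I wouldn't make much of 60% versus 50%, or claim direct binding yet.

Next, I'd check fusion levels and location by blotting and immunostaining, and confirm the association by co-immunoprecipitation or a purified-protein pull-down. Then I'd make small N-terminal deletions to find a nuclear, non-binding mutant, which is your best BiFC control. Disabling TRIP6's export signal should restore its signal if location is the explanation, and a MEF2 reporter would show whether the association affects transcription.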